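When you mimic the microtubule GTP cap with hydrolysis-deficient tubulin, the most conservative substitution, αE254Q, does not assemble like wild type. With purified human α1B/βIII tubulin, pure Q adds subunits about one and a half times as fast, nucleates nearly three times as fast and, in the presence of EB3, grows more curved. Using it alone builds these artifacts into your cap model, even though it resists catastrophe and binds EB3 uniformly.

Mixing 20% Q with 80% αE254N essentially restores wild-type growth, nucleation and straightness, and gives mostly 13 protofilaments. Both mutants incorporate roughly as supplied. Pure N grows slowly and binds EB3 in segments. Just 5–10% Q removes the segments, whereas more than 30% brings back curved, discontinuous growth.

The lattice may amplify a small, repeated perturbation that mixing interrupts, or fast Q and slow N may simply offset each other. Either way, wild-type-like assembly does not establish native cap structure, so report any geometry as that of a mimic.

One way to estimate that geometry is from unsymmetrized reconstructions of undecorated, 13-protofilament mixed microtubules. The mixture is expanded lengthwise by about 2% relative to the GDP lattice. Pure Q is expanded by perhaps half as much, though differences in sample preparation and the chosen GDP baseline could affect that ratio.

Pure Q remains adequate when you need only a stable GTP-containing lattice or a positive control for tight, uniform EB3 binding. It also gives essentially the same twist as the mixture in 13-protofilament microtubules. EB3 decoration gives both a negative twist and hides their difference in dimer rise.

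For other isotypes, species or buffers, or growth without EB3, start at 20% Q and compare seeded growth with matching wild type at 10 µM total tubulin under your conditions. Use 40 nM fluorescent EB3 to assess decoration, in a separate sample if your experiment lacks EB3. First try lowering Q if growth is fast or curved, or raising it if growth is slow or binding is segmented. One way to choose a new ratio is to fit plus-end speed against Q fraction with a saturating exponential and match wild type. Then validate on properties you did not tune, such as nucleation and protofilament number.

For a human α1B/βIII cap mimic that assembles like wild type in PIPES buffer, make Q the minority component: for seeded growth, use 2 µM αE254Q and 8 µM αE254N with 1 mM GTP.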